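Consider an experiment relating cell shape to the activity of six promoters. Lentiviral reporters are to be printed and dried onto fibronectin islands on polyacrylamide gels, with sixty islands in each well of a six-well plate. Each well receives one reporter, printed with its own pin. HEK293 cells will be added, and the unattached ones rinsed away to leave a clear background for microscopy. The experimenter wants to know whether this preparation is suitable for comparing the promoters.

Rinse as planned and compare the promoters in the ordinary way. Every island in a given well carries the same reporter, so washing that well cannot give an island the wrong construct.

Rinsing is a problem when different constructs share the same liquid. For HEK293 cells on dried lentiviral spots over fibronectin islands on polyacrylamide, a rinse before seeding or after attachment increases cross-contamination between islands. The liquid may shift vector, and a later rinse may also shift cells. In the present layout it makes no difference to construct identity which of these occurs. A displaced particle or cell can only reach another island bearing the same reporter, because the well walls separate it from the other five.

The standard procedure therefore applies. Allow the cells to attach, draw off the medium, rinse gently and add fresh medium, using a clean tip for each well. Handle all wells alike and include replicate plates. Then measure shape and fluorescence, and assign every island to the promoter printed in its well.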